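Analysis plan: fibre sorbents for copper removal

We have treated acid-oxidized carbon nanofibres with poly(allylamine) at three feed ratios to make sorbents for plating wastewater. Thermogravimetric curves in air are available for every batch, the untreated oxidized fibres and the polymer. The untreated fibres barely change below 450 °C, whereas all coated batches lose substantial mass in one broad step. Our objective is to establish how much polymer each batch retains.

The amine coating sits on a combustible support, and no plateau separates the loss of one from the other. The broad step may therefore include fibre carbon that burns early once coated. Subtracting the uncoated curve would leave that carbon assigned to polymer, so loading will be determined from nitrogen content.

1. Each batch will be washed free of unbound polymer and nitrogen-bearing reagents, then dried thoroughly.
2. Coated fibres, starting oxidized fibres and polymer in the form applied will undergo CHN analysis in triplicate.
3. Nitrogen mass percentages will be converted using polymer wt% = 100 × (N_batch − N_fibres)/(N_polymer − N_fibres). The remainder will be reported as fibre.
4. Values will be accepted only where the nitrogen increase clearly exceeds replicate variation.

This assumes that binding leaves the polymer's composition unchanged, so we will cross-check against polymer added minus polymer recovered in the supernatant and washes.

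Early burning has been inferred from limited work on nanotubes and may not occur in these fibres. We will suspect it wherever thermal loss substantially exceeds the calculated loading plus the uncoated fibres' contribution.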